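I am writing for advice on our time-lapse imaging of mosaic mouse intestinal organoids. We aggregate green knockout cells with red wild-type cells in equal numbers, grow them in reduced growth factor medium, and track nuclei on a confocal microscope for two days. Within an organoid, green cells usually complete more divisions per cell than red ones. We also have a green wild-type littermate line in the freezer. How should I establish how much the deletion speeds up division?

Thaw the littermate line, because your present movies cannot distinguish faster green cells from slower red ones. The two share space and growth signals, so a stronger competitor could change the rate you are using as a baseline.

First, build knockout:red and littermate:red organoids side by side from a single red preparation. Hold the colors, starting ratio, cell number, medium and imaging settings constant. Put the two kinds in separate wells and give them about equal replication, since comparisons between cultures will be noisier than those within an organoid.

Second, calculate divisions per cell per day for each color. The green share of an organoid cannot tell you whose behavior changed. Plot the four means, which are knockout (M), its red neighbors (Rm), littermate (W) and its red neighbors (Rw).

Third, estimate three differences with confidence intervals, using independently assembled wells as replicates and experiments as blocks. M − W answers your question about the knockout's own change in a mosaic. Rm − Rw tells you what happened to the red cells. The corrected gap, (M − Rm) − (W − Rw), is the first difference minus the second. It describes competitive advantage, but it could be large even if the deletion produced no acceleration at all.

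Fourth, confirm that green and red rates agree in control mosaics and that any red shift appears in repeat experiments. A nonsignificant shift does not prove stability. Its interval must exclude any substantial portion of the gap. Reference shifts seen with one B cell receptor cannot tell you how large yours will be, or in which direction.

Finally, seed a higher proportion of knockout cells and see whether the red rate moves further. Grow pure knockout and pure littermate organoids to test whether the difference depends on wild-type neighbors.

Until the control mosaics are done, say only that knockout cells divide more often than the wild-type cells competing with them.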